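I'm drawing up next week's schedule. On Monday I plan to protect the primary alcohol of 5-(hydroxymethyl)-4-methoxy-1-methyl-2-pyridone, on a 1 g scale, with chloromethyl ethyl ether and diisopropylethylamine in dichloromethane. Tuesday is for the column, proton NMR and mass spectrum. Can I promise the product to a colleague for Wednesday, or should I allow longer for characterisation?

Extra time is warranted when two sites compete for a reagent that may not follow the familiar selectivity rules, because routine spectra can then pass the wrong isomer. Your reagents bring that to mind. With a free methoxy pyridone, this chloride can favour nitrogen in dichloromethane, and even with silver, probably through its oxocarbenium character. DMF is preferred there, since the N-isomer can fail in a later lithiation and ketone addition despite a normal colour.

That competition requires a ring NH, whose removal opens both nitrogen and oxygen to substitution. Your nitrogen already carries a methyl group, leaving the alcohol as the only site to protect. Keep the dichloromethane, take your usual spectra, and plan on Wednesday.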